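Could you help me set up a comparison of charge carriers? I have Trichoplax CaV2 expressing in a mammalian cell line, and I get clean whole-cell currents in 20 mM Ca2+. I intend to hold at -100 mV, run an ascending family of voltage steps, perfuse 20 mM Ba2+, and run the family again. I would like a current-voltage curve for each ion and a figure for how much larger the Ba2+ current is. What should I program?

The essential addition is a 50 ms prepulse to -200 mV immediately before every test step. Without it, this channel's Ba2+ current gets smaller each time you pulse, although its Ca2+ current holds steady. Your later Ba2+ steps would read too low, probably pulling the peak and activation midpoint negative, and your ratio would depend on which sweep you used. Even resting for 60 s at -100 mV does not prevent the decline.

1. Choose cells with roughly 100 pA of Ca2+ current, so that voltage error stays small when the current grows in Ba2+.
2. Begin each sweep with a short baseline at -100 mV, go to -200 mV for 50 ms, and jump straight to the test voltage.
3. Cover about -50 to +80 mV across sweeps. Try 200 ms steps, and lengthen them if the current has not peaked.
4. Return to -100 mV for 30 s. Shorten this rest only if repeated responses remain equal, since ordinary recovery from prolonged inactivation is also slow.
5. Run the identical waveform in both ions, allowing the bath to exchange completely. For each cell, divide the maximum Ba2+ current by the maximum Ca2+ current.
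6. In each ion, repeat a +10 mV step with and without the prepulse, and plot peak amplitude against pulse number. The prepulse should level the Ba2+ plot and leave Ca2+ responses alone.
7. Follow the leak throughout, because -200 mV is hard on seals.

Expect maxima near 0 mV in Ba2+ and +20 mV in Ca2+. The Ba2+ current should be about one and a half times the Ca2+ current, whereas plain steps can suggest an unstable ratio of around four.

Nobody knows why the prepulse works, and these settings may not be the best possible, so keep the check in step 6. If the decline persists or appears in both ions, look for another cause.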